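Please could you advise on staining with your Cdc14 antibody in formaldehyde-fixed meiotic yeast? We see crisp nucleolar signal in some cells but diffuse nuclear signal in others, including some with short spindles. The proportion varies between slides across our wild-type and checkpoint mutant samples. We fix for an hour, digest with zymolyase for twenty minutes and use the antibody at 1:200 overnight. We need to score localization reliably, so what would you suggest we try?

The variation between slides makes uneven fixation or digestion my first suspicion, so I would start with a shorter fixation and a monitored digest. Some diffuse staining is expected, however, because Cdc14 leaves the nucleolus in both anaphase I and anaphase II.

The most informative check is to co-stain for tubulin and a nucleolar protein such as Nop1, with DAPI. Diffuse Nop1 alongside diffuse Cdc14 points to poor preservation, whereas compact Nop1 supports real release. Also stain one sample on several slides, since any differences there must be technical.

1. Fixation may be masking the epitope, leaving mostly background. Split one culture and fix for 10, 20 and 60 minutes in fresh 3.7% formaldehyde, washing promptly.
2. Digestion may be uneven, as meiotic walls change with stage. Overdigestion damages nuclei, while underdigestion excludes antibody. Try 10, 20 and 30 minutes in buffered 1.2 M sorbitol at a constant cell density, stopping when most cells look phase dark. Wash gently and keep wells wet during staining.
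3. Some short spindles may belong to cells with genuine release, which normally begins around anaphase onset. In mad1Δ and mad2Δ, but not mad3Δ, it often comes before kinetochores split at metaphase I, so keep those cells in your counts and do not call them anaphase from Cdc14 alone. Meiosis II spindles are also short, so count spindles and DNA masses. Checkpoint mutants can enter anaphase I early, shifting the proportions. Bulk Rec8 or Pds1 staining, if you have a tagged strain, distinguishes metaphase from early anaphase.
4. Excess antibody may be adding nuclear haze. Compare 1:200, 1:500 and 1:1000 at 4°C, with a secondary-only control.

For scoring, put wild type and mutant on the same slide, and include wild-type prophase cells as a reference, since their Cdc14 should be nucleolar. Measure the ratio of Cdc14 inside the Nop1 region to that in the rest of the nucleus, blind to genotype, in about 100 cells per stage. Reject slides on which those reference cells look diffuse.

If staining remains inconsistent, use Cdc14-GFP with a spindle pole marker in live cells, which avoids both fixation and digestion.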